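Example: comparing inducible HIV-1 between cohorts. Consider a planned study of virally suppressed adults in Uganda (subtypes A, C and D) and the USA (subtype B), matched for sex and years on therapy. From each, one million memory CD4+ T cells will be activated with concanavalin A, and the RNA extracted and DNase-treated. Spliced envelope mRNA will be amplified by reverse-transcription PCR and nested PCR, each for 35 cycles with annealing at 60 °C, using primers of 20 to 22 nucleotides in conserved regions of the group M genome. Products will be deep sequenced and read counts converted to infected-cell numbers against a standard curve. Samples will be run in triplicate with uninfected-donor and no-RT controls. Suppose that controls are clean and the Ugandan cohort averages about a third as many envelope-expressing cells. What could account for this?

I first wonder whether the primers select for subtype as well as amplifying envelope message. A mismatch near a 3′ end could hide a person's virus, and negative controls wouldn't reveal that. But these primers target regions conserved across group M, and 20 to 22 bases will usually tolerate an isolated internal mismatch at 60 °C. To explain the whole gap, mismatches would have to remove about two thirds of the signal across a cohort containing three subtypes. Occasional under-detection seems much more likely than that.

Concanavalin A does more than activate cells: it clumps them, can kill them and binds envelope glycans. However, both cohorts receive the same treatment, and I am measuring intracellular RNA, so trapping virions wouldn't hide the target. A threefold artefact would require a large cohort difference in survival or activation, which nothing here suggests.

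Extraction, DNase and tube surfaces can lose RNA, and nested PCR can compress quantitative differences. With matched handling and samples within the standard curve, I see no reason for those steps to penalise Ugandan samples specifically.

My likeliest reading is that the Ugandan participants really have fewer cells inducible to express envelope under this stimulus. That could reflect fewer infected cells, more defective proviruses or deeper latency, arising from subtype, immune history or pretreatment course. The comparison cannot separate subtype from geography or establish a smaller replication-competent reservoir. Subtype-matched RNA standards would bound any residual amplification bias, and proviral DNA measurements would help distinguish fewer proviruses from lower inducibility.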